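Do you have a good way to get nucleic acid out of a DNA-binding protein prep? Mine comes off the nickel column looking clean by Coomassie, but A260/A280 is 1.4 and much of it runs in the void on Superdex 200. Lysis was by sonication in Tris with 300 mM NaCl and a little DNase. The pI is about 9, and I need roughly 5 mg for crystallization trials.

Yes, I'd use high salt followed by a heparin column. At that ratio you have substantial bound nucleic acid, probably including RNA that DNase won't touch.

1. Lyse with Benzonase at about 25 U/mL and 2 mM MgCl2 in 150 to 300 mM NaCl. Allow 30 minutes, then raise the NaCl to 1 M before spinning, since high salt inhibits the enzyme.
2. Load the nickel column in 1 M NaCl and wash with 20 column volumes, going to 2 M if needed.
3. Dilute the eluate to about 200 mM NaCl just before loading on heparin at pH 7.5, then elute with a gradient to 1.5 M. SP resin is a good alternative at your pI.
4. Run the Superdex in 300 to 500 mM NaCl with 5% glycerol, pooling fractions with an A260/A280 near 0.6.

If nucleic acid persists, add neutralized polyethyleneimine to about 0.1 to 0.3% in lysate containing 1 M NaCl, testing small aliquots first. Spin, then precipitate your protein with ammonium sulfate to remove the polymer.

You can probably rescue the current prep by rebinding it to nickel for the salt wash. Measure it by Bradford, because A280 will overestimate your yield. If the stripped protein precipitates or stays in the void, keep the salt high or add a short cognate duplex, which may also help crystallization.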